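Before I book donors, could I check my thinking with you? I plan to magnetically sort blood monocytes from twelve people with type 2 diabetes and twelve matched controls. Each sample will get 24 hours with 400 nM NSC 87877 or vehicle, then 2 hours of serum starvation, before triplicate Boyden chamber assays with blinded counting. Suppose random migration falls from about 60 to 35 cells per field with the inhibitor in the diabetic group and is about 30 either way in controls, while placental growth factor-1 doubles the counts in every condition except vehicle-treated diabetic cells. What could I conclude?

NSC 87877 inhibits the tyrosine phosphatases SHP-2 and SHP-1 with similar potency, and monocytes express both, so it tests for an inhibitor-sensitive activity without identifying the enzyme. The chamber gives you two readouts: movement without an attractant, and the extra movement when placental growth factor-1 engages VEGFR-1.

Putting your numbers through that, controls go from about 30 to 60 with or without drug. Vehicle-treated diabetic cells start at 60 and gain little, whereas inhibitor-treated diabetic cells go from 35 to 70. Could the fall to 35 just be toxicity? That fits poorly, since control migration is untouched and the treated diabetic cells still reach 70 when stimulated. Those cells are moving perfectly well.

So, provided the donor-level analysis supports a different drug effect in the two groups, you could conclude that diabetic monocytes have raised random migration and a blunted response to the growth factor, and that NSC 87877 largely normalizes both ex vivo. That is consistent with SHP-type phosphatase activity sustaining the abnormal state, although naming SHP-2 would take a selective inhibitor or knockdown.

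I'd report the absolute counts alongside the fold changes, because most of the recovered doubling comes from lowering the baseline, with stimulated counts only moving from about 60 to 70. Average the triplicates, pair drug and vehicle within each donor, and use twelve per group as your sample size. I'd go ahead and book them.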